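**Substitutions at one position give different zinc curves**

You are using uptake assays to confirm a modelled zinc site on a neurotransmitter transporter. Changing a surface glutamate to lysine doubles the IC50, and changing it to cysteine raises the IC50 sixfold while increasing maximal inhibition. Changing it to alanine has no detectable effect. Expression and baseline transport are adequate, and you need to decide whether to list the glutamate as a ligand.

**Likely cause:** The model may have misplaced the glutamate. Even outside the site, lysine can exert electrostatic effects and cysteine can introduce a zinc contact, so neither shift validates coordination.

**Action:** Give the alanine result priority. Report the side chain as dispensable for inhibition and the contact as doubtful. Re-examine the model and test neighbouring candidates with alanine substitutions before assigning any ligand.

**Limits:** Some sites keep working with one ligand missing, and reports vary between groups. Check your case by seeking a zinc-bound structure and measuring the glutamate's distance from the metal.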